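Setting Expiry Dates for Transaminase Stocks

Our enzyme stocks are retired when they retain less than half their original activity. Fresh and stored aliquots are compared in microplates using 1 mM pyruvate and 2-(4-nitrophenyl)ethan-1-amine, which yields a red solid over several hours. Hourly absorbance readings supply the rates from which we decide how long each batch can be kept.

Base expiry dates on plates shaken upside down under one clear adhesive film, because cloudy upright reactions cannot give dependable activity ratios.

1. Seal tightly and read at 440 nm to establish the baseline.
2. Invert and shake with liquid touching the adhesive, which captures the solid as a transparent layer.
3. Each hour, read upright through the film, then reinvert. Never reseal, since the lost color would understate activity.
4. Compare early, blank-corrected slopes for stored and fresh enzyme, using identically handled pyruvate standards to confirm that the readings are in the linear range.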